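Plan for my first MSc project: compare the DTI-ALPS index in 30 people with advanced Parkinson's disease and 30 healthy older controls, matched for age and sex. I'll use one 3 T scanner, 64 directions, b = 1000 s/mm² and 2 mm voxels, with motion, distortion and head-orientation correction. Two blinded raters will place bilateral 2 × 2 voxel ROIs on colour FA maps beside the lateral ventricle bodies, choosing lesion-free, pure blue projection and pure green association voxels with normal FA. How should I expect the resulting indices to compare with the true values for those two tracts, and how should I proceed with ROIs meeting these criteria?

ALPS divides left-right diffusivity in the two regions by diffusivity along the other axis perpendicular to each tract. Reading that as a property of those tracts assumes that each voxel contains only the intended fibres. Your corrections address motion and misalignment, blinding limits rater bias, and excluding lesions removes obvious damage, but none of these establishes that assumption.

Colour FA shows only the tensor's principal direction. A minority population running left-right can leave a voxel pure blue or green, and callosal and other transverse fibres do cross this region. Their fast axial diffusion goes straight into your numerator.

For illustration, give each bundle an axial diffusivity of 1.4 and a radial diffusivity of 0.4, in units of 10⁻³ mm²/s. A projection bundle alone has a ratio of 1. Add 20% left-right fibres, and simple averaging gives diffusivities of about 0.6, 0.4 and 1.2 along x, y and z. The voxel remains pure blue, with an unremarkable FA near 0.5, yet its ratio is now 1.5 without any perivascular contribution. The same applies to green voxels. Crossings along the denominator axes would lower the ratio, so the bias need not be upward everywhere.

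Nor can you rely on this cancelling between groups. If advanced Parkinson's disease reduces the transverse fibres, ALPS could fall with no change in perivascular diffusion. Matching and rater agreement would not expose that. Your 64 directions do allow a crossing-fibre model, although b = 1000 will miss some small secondary populations.

You should therefore expect indices that probably overestimate the tract-specific values, by an amount that may differ between groups, even in ROIs meeting all your criteria. Treat those ROIs as candidates, fit a crossing-fibre model, and retain voxels below a prespecified secondary-fibre fraction, reporting the conventional index alongside. Because some contamination will remain, interpret any group difference as altered diffusion asymmetry, which alone cannot establish impaired glymphatic function.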